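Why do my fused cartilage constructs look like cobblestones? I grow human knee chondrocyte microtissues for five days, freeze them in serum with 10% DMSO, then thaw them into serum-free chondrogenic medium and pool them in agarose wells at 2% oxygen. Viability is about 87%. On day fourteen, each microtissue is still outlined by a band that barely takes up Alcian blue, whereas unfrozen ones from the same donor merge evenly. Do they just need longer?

I would not count on extra time, as these bands can persist. Change the thaw and start with another vial.

Going straight from freezing mixture to serum-free medium can kill the cells on each microtissue's surface. The suspected cause is an abrupt loss of the osmotic pressure supplied by protein, called oncotic pressure. The dead layers end up pressed together, giving joints with little glycosaminoglycan. Your 87% is compatible with this, because a thin outer layer holds only about a tenth of the cells.

Take out the DMSO first and the protein afterwards. Thaw at 37 °C and keep all solutions warm. Wash 1 mL of thawed material in 10 mL of DMSO-free medium with 90% serum, soak for five minutes each in 50% and then 10% serum, and finally wash and resuspend in your chondrogenic medium. Your oxygen level and culture age are already suitable.

The evidence is preliminary, so run your old thaw alongside. Look for a dead rim by confocal live/dead imaging, then compare both sets with unfrozen constructs after fourteen days.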